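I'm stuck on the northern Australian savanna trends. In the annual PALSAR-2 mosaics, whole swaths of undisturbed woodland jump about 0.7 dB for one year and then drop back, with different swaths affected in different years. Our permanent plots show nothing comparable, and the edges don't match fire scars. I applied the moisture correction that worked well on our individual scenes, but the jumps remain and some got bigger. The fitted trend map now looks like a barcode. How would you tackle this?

I'd drop the moisture correction and screen out the bad strips before fitting trends. Each mosaic is stitched from passes on different dates, so one wet pass can lift a whole swath. But the stripes may track soil moisture only weakly, probably partly because JAXA has already balanced brightness between paths, so a coefficient from individual scenes can overcorrect. Comparing a few bad strips with their source scenes will test that.

First overlay the jumps on each year's date layer, which counts days from 24 May 2014. Matching edges confirm strip effects. Check that your correction used those dates, and look for rain in the previous one to three days in SILO, since soil moisture misses wet canopies.

Then return to the uncorrected mosaics, all from one processing version:

1. Aggregate to 1 ha in linear power and calculate annual percentage change for every pairing of an early and a late year.
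2. In windows spanning three or four paths, split each map by days between acquisitions to isolate path combinations.
3. For each segment, calculate the first and third quartiles of change and the fraction of wooded pixels above the median of all pairs. Flag it if any falls outside that window's 10th to 90th percentiles across all segments and pairs.
4. Shift the window by a third and repeat, masking areas from a pair if flagged in over half their windows.
5. Build early and late composites, weighting each year and its date by its surviving pairs at that pixel. Divide their difference by the interval.

Vary the window and percentiles, and check that seams fade while known clearings remain. Use your permanent plots to check for bias shared by a whole period, which screening misses.

Composites can hide brief disturbances. If you need annual values, take each pixel's dB departure from its multiyear median and subtract each strip and year's median departure over unburnt, undisturbed woodland, by cover class if sparse woodland jumps more. Hold back some stable areas for testing, then fit Theil-Sen slopes, which resist single odd years. This also removes real shared change, so those trends are relative.

If the barcode survives, build late dry season composites from individual scenes, where your correction already works. ScanSAR offers more dates if you can accept coarser resolution.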